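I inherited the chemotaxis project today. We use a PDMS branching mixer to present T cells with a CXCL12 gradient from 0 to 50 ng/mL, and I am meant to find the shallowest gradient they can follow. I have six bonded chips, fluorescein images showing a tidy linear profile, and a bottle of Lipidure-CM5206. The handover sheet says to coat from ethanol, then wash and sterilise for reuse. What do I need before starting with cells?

Fluorescein tells me nothing about chemokine sticking, and that ethanol recipe could leave my walls effectively bare. I need chloroform, which swells PDMS and probably traps the polymer as the surface shrinks back. That blocking should also outlast our ethanol washes and heat sterilisation.

In the hood, I'll make 0.5 wt% from 71 mg polymer, 1 mL ethanol and 9 mL chloroform. I'll settle a brief exposure on one spare chip, then coat the others and dry them until they stop losing weight. Albumin evidence can't guarantee CXCL12 delivery, so I'll assay the effluent too.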